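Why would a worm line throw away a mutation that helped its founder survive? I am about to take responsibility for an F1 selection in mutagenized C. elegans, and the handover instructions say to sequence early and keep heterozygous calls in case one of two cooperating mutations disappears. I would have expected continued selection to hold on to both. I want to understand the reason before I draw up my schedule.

The starting point is established: certain recessive mutations in different worm genes give a phenotype together as heterozygotes, as loss of csnk-1 and doxa-1 does for iodide survival. Selfing then halves heterozygosity each generation, and unbalanced recessive lethal or sterile alleles decline. The evidence that a line actually drops its partner mutation is one isolate, with tightly linked mutations and a founder genotype worked out indirectly.

The likely reason is that one allele suffices once homozygous. Selection fixes it and no longer needs the partner, which is purged if it damages an essential gene. Lethality combined with a bottleneck at transfer or freezing could also do it.

I do not have to choose between these explanations, because sequencing early and keeping heterozygous calls works under both. Rescuing a late line would tell me only about what remained.

I will therefore freeze and sequence the first unbackcrossed descendants, retaining heterozygous variants. I will recreate the leading allele by CRISPR in wild type, test one and two copies, and start looking for a partner if only homozygotes pass the selection.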